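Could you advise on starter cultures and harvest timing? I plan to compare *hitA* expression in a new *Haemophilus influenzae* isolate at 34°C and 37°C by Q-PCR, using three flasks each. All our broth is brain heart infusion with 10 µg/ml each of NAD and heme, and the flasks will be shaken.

An undecided preparation step is worth a thought, because deprivation can leave a lasting mark. Fat from fasted rats can ignore a hormone that fat from fed rats answers in identical culture.

In your species, the danger arises when a sensitive strain passes from a low-heme seed into starvation. Its reserves probably give out, and RNA can be erratic even at peak counts. There, a slight subsequent decline means doubting earlier samples and raising seed heme to about 2 µg/ml.

That requires a heme shortage, and your cells have plenty throughout. Grow an ordinary starter in your usual broth, dilute it into the six flasks, and harvest at matched densities in mid-exponential growth.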